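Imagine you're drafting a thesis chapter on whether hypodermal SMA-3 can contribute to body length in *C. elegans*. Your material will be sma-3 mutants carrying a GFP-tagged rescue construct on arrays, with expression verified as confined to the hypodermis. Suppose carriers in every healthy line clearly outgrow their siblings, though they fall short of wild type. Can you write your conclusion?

Think back to when we needed extra injections. A rol-6-driven sma-3 array can do nothing visible alone and still help alongside pharyngeal constructs, so a negative sends you to elt-3 and to combinations. Labs differ on this, which is why you test your own lines. But your animals grew. One verified driver rescues by itself, and that answers the question you asked. You haven't shown that other tissues play no part, and you don't need to. Skip the combinations and write that hypodermal SMA-3 can contribute to body length.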